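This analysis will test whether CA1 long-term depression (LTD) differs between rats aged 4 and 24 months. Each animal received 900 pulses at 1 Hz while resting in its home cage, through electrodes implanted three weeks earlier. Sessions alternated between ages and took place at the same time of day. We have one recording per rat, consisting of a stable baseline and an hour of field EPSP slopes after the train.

After hippocampal slices are cut, 1 Hz LTD can take hours to become fully expressible, and longer in aged tissue. Slice comparisons of capacity therefore call for trains about 5–7 hours after dissection, with both ages at a plateau. Our recordings come from intact animals, so that delay does not apply, and the standard analysis will be used. For each rat, we will calculate percentage LTD as 100 × (1 − slope at 30–40 minutes / baseline slope). We will compare ages with Welch's t-test and report the difference with its confidence interval.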